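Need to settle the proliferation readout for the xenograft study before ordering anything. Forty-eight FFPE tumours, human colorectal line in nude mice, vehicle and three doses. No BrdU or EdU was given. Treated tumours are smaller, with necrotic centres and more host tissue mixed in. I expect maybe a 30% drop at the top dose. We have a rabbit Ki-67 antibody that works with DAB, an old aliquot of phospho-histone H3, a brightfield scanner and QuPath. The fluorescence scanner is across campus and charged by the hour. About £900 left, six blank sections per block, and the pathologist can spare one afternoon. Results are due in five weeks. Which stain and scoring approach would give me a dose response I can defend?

Use your rabbit Ki-67 with DAB, scan in brightfield, and score the percentage of positive viable tumour cells in QuPath. Fluorescence adds little here, and rabbit primaries avoid mouse-on-mouse background.

Spend week one piloting vehicle and top-dose sections with a no-primary control. Then stain one section per tumour in one run, or balance groups across runs. Put the money towards anti-rabbit polymer and repeats.

Necrosis and host tissue are your main risks, because both could fake a dose response. Exclude necrosis with a margin of about 100 µm and train a classifier to separate tumour from host cells. Score all remaining tumour, ideally at least 2,000 cells each, with one threshold fixed while blinded. If classification struggles, use a rabbit human-specific marker such as Ku80 on the adjacent section as a guide.

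Have the pathologist review the coded annotations and count marked fields from about twelve tumours for validation.

Treat each mouse as one data point, prespecify a dose trend test, and follow with Dunnett's comparisons against vehicle. Twelve per group should detect a 30% relative drop if the coefficient of variation is about 20% or less. Report necrotic fraction separately.

Ki-67 can persist in arrested cells, so keep phospho-histone H3 as a secondary readout if the drug acts on the cell cycle, testing that old aliquot first.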